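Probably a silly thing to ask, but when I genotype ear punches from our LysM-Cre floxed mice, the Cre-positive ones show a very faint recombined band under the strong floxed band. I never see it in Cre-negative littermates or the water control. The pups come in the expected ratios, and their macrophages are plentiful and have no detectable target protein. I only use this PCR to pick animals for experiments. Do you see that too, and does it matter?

That faint band is expected with LysM-Cre, and it doesn't matter for picking your animals. Ear skin contains macrophages and other myeloid cells that express Cre, so a small fraction of the DNA in each punch really has recombined. The deleted product is often short and amplifies efficiently, which makes even a few cells visible.

Your other observations fit. Its absence from Cre-negative littermates and water argues against contamination, and plentiful macrophages with no detectable protein show that the deletion is working where you want it. Keep choosing mice by their floxed and Cre genotypes, and ignore the faint band.

The only pattern that would change this is a recombined band about as strong as the floxed one, or one appearing in a Cre-negative pup. That would suggest an inherited deleted allele, so you would repeat the PCR and keep that animal out of your breeding pairs. Nothing you describe points that way.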